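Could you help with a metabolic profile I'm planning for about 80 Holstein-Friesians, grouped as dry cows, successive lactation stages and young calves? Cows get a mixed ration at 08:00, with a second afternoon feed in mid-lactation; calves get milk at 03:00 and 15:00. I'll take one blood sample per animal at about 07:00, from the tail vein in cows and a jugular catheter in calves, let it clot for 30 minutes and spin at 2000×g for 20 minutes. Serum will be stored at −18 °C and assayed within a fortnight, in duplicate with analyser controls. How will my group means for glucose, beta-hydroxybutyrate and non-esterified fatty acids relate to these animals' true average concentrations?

Let's follow the blood first. While it clots, cells consume glucose, but bovine red cells do so slowly, and we would lose roughly a few percent at most, perhaps more in calves. Heparin, if we use it to flush the catheter, releases lipoprotein lipase and can raise non-esterified fatty acids (NEFA), while residual flush dilutes the sample. Plain saline and a discard volume deal with both. Tube coatings and separator gel can affect some NEFA assays, so we keep to one plain tube type. Prompt spinning and a fortnight at −18 °C should change little.

Now let's draw the day and mark 07:00. Our cows are 23 hours past their last fresh feed, or less for those fed in the afternoon. With intake low overnight, they mobilise fat, so NEFA is near its peak. After feeding, the rumen wall converts butyrate to beta-hydroxybutyrate (BHB), which rises for hours, while insulin rises and NEFA and glucose tend to fall. For NEFA and BHB, these swings can be roughly tens of percent or more, well beyond our handling errors, and duplicates and analyser controls cannot reveal them.

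The offset also differs between groups. The second feed probably blunts it in mid-lactation, and fresh cows making ketones from body fat may have high BHB even before feeding. Our calves are only four hours past milk, so they are still absorbing a meal.

We should therefore expect the cow means to overestimate daily average NEFA, generally underestimate BHB, and slightly overestimate glucose. In calves, glucose will probably be somewhat high and NEFA low, with BHB low throughout. Group differences will partly reflect feeding schedules. We can report these as 07:00 values, but for true averages we should sample a subset of each group every two to three hours over 24 hours.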